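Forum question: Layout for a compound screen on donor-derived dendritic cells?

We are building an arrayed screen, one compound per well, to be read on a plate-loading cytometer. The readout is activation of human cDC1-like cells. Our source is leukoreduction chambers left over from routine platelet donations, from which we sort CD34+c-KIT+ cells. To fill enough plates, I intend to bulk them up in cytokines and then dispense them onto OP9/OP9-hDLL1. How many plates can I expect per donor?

Best answer: Possibly very few. Platelet donors are not mobilized, and their progenitors can stall without feeders and grow poorly on OP9 lines alone. Dispense them straight onto stroma containing human bone marrow mesenchymal stromal cells (MSCs).

A day ahead, seed round-bottom 96-well plates with 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy) per well. Use IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. Rinse off loose feeders, then add 1,000 CD3−CD19−CD34+c-KIT+ cells. Include, in ng/mL, FLT3L at 100, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5. Exchange half the medium, with cytokines, every six to seven days, and harvest at days 14 to 21.

Budget for roughly 100-fold growth, about ten times the OP9/OP9-hDLL1 yield, with a larger cDC1-like share. Wells remain mixed, so gate your readout on CLEC9A and XCR1, since monocytic cells also carry CD141.

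This recipe comes from one laboratory and results elsewhere vary. Try both stromas on a test plate before sizing the screen.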